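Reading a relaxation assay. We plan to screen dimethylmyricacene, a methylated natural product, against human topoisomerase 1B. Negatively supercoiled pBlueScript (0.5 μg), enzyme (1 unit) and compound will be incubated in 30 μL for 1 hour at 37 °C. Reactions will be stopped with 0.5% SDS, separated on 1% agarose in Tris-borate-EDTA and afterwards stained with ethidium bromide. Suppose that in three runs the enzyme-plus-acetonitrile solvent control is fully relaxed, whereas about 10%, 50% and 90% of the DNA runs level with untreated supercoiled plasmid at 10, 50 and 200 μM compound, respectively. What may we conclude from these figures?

Your solvent control shows that the enzyme works in the presence of acetonitrile, so, with solvent matched across the series, the fast band depends on the compound. The main question is whether that band is plasmid that was never relaxed.

An intercalator can produce a similar band without inhibiting the enzyme. It unwinds the DNA, the enzyme removes the compensating strain, and negative supercoils return when the compound leaves. To mimic native plasmid, however, it would need roughly one ethidium-like molecule bound per 10 to 15 base pairs. Your concentrations supply enough molecules, but dimethylmyricacene is a myricanol-derived cyclic diarylheptanoid, lacking the flat, fused, cationic ring system typical of strong intercalators. Intercalation also tends to move the whole topoisomer ladder progressively, whereas a growing share at the original position fits unreacted substrate. I therefore think it the less likely explanation. You can settle it by incubating already relaxed plasmid with excess enzyme and 200 μM compound, since an intercalator would generate supercoils and a simple inhibitor would not.

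The other limit is that a one-hour endpoint with a fully relaxed control is not a rate measurement. If the control finishes early, some activity can be lost before any supercoiled DNA remains. That could shift the apparent potency, but it would not create the dose response.

You may conclude that dimethylmyricacene reduces net relaxation in a concentration-dependent manner, most probably by inhibiting topoisomerase 1B, with a half-effect near 50 μM and a nearly complete effect at 200 μM under these conditions. The figures do not give a binding constant, establish whether the compound binds enzyme or DNA, or show that it traps cleavage complexes as camptothecin does.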